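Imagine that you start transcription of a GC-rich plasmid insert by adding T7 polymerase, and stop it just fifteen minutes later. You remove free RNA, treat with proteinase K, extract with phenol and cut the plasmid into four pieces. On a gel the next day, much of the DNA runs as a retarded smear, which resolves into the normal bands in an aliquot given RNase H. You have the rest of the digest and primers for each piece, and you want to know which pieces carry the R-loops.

Does a short burst of transcription rule out the ordinary S9.6 pull-down? In cells, it should make you cautious. At a gene induced within minutes, the antibody may find nothing even though a control locus works, most likely because the hybrids come apart during purification. There you would fix the cells and precipitate tagged RNase H1.

Here, however, the gel shows hybrids that have already survived protease, phenol and digestion. They are present in the very material the antibody will meet, so go ahead with standard DRIP.

First, divide the digest in two. Incubate one portion with RNase H at 37 °C and the other with buffer alone.

Second, dilute both into 10 mM sodium phosphate at pH 7.0, 140 mM NaCl and 0.05% Triton X-100. Set aside an input equal to one tenth of the volume you will precipitate.

Third, add S9.6 and rotate overnight at 4 °C. Collect the complexes on protein A/G beads for two hours, and wash three times in the same buffer.

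Fourth, release the DNA with SDS and proteinase K for 45 minutes at 55 °C. Purify the eluates and inputs into equal volumes.

Fifth, run qPCR for all four pieces, diluting every sample equally to bring the abundant plasmid into range. Percent input is about 10 × 2^(Ct_input − Ct_IP).

Carry an untranscribed plasmid through these steps too, since it tells you how much plain DNA sticks to the beads. A piece carries hybrids if its recovery clearly exceeds that background and falls with RNase H. The enzyme control matters because S9.6 can also bind double-stranded RNA. Repeat with independent transcription reactions, and remember that you have located each hybrid only to within a restriction fragment.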